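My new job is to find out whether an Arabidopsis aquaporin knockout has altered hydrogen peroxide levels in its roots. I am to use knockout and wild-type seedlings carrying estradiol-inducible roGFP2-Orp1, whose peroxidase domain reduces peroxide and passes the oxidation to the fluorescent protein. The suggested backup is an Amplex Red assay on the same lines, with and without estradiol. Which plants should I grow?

A difference measured between sensor-carrying genotypes need not hold without the sensor. With a heme-consuming sensor in bacteria, a mutant can have a deficit that survives both chemical checking and omission of inducer, yet have an excess when sensor-free. Whether Orp1 does anything comparable in my roots I cannot say in advance, but it does consume its target, and every proposed plant carries it.

Skipping estradiol leaves any leaky expression in place. Amplex Red on those lines would still tell me only about plants with the construct.

So I need empty-vector lines in both backgrounds. I will grow them alongside induced and uninduced sensor lines, using about four independent root pools each, on the same medium and harvested at the same age and hour. All get the same peroxide assay, normalized to fresh weight, and I will calculate knockout over wild type for each condition.

If the ratios match, I can keep imaging this knockout under these conditions. I will start the empty-vector lines now and rest the aquaporin conclusion on them.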